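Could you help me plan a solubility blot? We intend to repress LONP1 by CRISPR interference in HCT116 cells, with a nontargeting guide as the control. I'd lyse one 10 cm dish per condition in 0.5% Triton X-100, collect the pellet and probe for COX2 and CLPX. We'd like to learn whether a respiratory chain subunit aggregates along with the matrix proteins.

Sonicate your Triton lysates before spinning, using eight pulses of 5 seconds on ice. With LONP1 depleted in human cells, gently extracted COX2 pellets, but sonication lowers the amount while leaving CLPX insoluble. Your current plan would miss that distinction.

Keep part of each lysate unsonicated, spin all samples at 14,000 rpm for 15 minutes at 4°C, and blot matched proportions of pellet and supernatant. Compare pellet/(pellet + supernatant) between guides. Describe whatever the pulses release as detergent-insoluble but sonication-sensitive, and reserve "strongly insoluble" for an excess over the nontargeting control that outlasts them.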